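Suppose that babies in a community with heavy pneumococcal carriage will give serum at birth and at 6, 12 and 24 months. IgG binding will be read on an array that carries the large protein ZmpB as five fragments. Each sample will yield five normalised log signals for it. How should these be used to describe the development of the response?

Each fragment captures its own antibodies, so their trends can differ. In such infants, ZmpB's conserved N-terminal region stays bright while responses elsewhere mature.

Let the brightest of k fragments remain constant and on top while the others rise by d. The maximum changes by zero. The sum gains d(k−1), so the mean gains d(k−1)/k. If only one rises, the mean gains d/k, here a fifth of the change.

Thus the maximum conceals change and averaging dilutes it. Plot every fragment against age first, and report a flat dominant region separately from those that move.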